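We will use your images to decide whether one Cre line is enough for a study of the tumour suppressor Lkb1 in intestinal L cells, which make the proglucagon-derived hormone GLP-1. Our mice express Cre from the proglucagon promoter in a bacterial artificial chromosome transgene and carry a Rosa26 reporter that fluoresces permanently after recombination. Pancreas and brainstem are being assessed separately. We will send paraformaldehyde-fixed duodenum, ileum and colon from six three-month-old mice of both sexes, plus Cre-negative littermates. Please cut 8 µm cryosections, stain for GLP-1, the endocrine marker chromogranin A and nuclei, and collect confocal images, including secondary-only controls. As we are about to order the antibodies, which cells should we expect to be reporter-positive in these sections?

The reporter records any past Cre expression and passes to every daughter cell, whereas GLP-1 staining shows only what a cell contains at fixation. The two should coincide in L cells, which are sparse in duodenum and commoner in ileum and colon. Some L cells may escape recombination, and some labelled endocrine cells will lack GLP-1 because hormone expression shifts as they mature. Chromogranin A can be weak in L cells, so faint staining does not exclude them.

Recombination in a stem cell would spread the label into ribbons running up from the crypt. Proglucagon normally switches on after endocrine commitment, however, and those cells are shed within days to weeks, so ribbons should be rare and obvious. Autofluorescent macrophages and Paneth granules could mimic labelling, but they will also appear in the Cre-negative littermates.

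Cells beneath the epithelium are different because they are not shed. Even brief transgene activity in an embryonic precursor could leave labelled fibroblasts or smooth muscle at three months, negative for both GLP-1 and chromogranin A. Scoring only the epithelium would miss them, as would the pancreas and brainstem checks. This matters for Lkb1 in particular, because its loss in gut mesenchyme is sufficient to cause Peutz-Jeghers-type polyps, especially near the gastroduodenal junction. A small stromal population could therefore produce growths that would be wrongly attributed to L cells.

Expect, with high confidence, labelling of most L cells and some related endocrine cells, but also allow for smooth-muscle-like stromal cells in the lamina propria and muscle layers. Their presence is uncertain, though plausible enough to affect the order. Add an antibody to alpha smooth muscle actin, and image the full wall thickness, including the most proximal duodenum. If stromal cells are labelled, this line alone cannot assign a tumour phenotype to L cells.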